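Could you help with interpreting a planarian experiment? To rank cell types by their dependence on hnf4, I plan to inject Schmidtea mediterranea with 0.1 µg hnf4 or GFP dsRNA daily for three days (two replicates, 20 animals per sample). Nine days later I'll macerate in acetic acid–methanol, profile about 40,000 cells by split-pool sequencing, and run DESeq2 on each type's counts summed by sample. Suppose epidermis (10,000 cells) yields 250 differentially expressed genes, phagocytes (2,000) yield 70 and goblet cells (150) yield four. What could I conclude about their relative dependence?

The number of significant genes reflects both how strongly a cell type responds and how precisely its expression is measured. Spread over four samples, these clusters provide roughly 2,500 epidermal cells, 500 phagocytes and 38 goblet cells per sample. Split-pool profiles are sparse, so most goblet genes will have very few summed counts. Even severalfold changes could be missed or filtered out there, while modest epidermal changes reach significance.

This imbalance is large enough to explain the whole ranking. Epidermis has about 67 times as many cells as the goblet cluster and about 63 times as many hits, with phagocytes intermediate on both measures. Dividing hits by cell number would not repair the comparison, because power does not scale linearly.

A response also need not reflect a requirement for hnf4 within the responding cells. Since hnf4 is prominently expressed in the gut, epidermal changes after nine days could well be secondary to intestinal dysfunction.

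These counts therefore cannot rank dependence. They support a response in epidermis and phagocytes, while goblet cells remain too poorly sampled to call weakly affected. Repeatedly downsample the types to equal cells and transcript counts per sample and rerun DESeq2, comparing epidermis with phagocytes at about 500 cells per sample. Compare fold changes and their intervals among adequately expressed genes, and check each type's hnf4 expression and abundance after knockdown, since a highly dependent type may simply disappear. Phagocytes could then outrank epidermis, but placing goblet cells will probably require enrichment or more cells.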